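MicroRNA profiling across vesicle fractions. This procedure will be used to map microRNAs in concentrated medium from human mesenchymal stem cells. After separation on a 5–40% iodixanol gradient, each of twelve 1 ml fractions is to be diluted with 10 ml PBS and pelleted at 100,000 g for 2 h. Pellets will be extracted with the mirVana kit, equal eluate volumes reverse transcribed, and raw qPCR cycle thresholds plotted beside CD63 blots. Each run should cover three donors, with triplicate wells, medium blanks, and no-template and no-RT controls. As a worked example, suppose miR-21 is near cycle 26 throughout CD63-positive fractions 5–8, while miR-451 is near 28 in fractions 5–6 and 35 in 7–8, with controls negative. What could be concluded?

The seven-cycle shift in miR-451 corresponds to roughly a hundredfold drop between fractions 5–6 and 7–8, although values near cycle 35 are too close to the detection limit for a precise ratio.

One concern is that denser fractions contain more iodixanol, which might reduce pelleting or inhibit reverse transcription or PCR, making a microRNA appear confined to the lighter ones. To explain this result, the loss would have to approach 99%. However, each fraction is diluted elevenfold, pelleted and then purified by organic extraction and a washed filter, leaving little carryover. More decisively, miR-21 stays at cycle 26 in the same eluates. General inhibition or poor recovery would delay it too, unless its abundance happened to rise by a matching hundredfold. Inhibition that severe for only one assay is implausible after this cleanup. A spike-in could refine the comparison, but the contrast does not depend on one.

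A second concern is that miR-451 is abundant in serum and could come from the culture supplement. Negative medium blanks carried through the same procedure argue against that source.

Provided the pattern holds across donors, the two microRNAs are distributed differently within the CD63-positive region. miR-21 is recovered about evenly throughout, whereas miR-451 is concentrated in the lighter fractions 5–6 and is scarce in 7–8. This supports the presence of carriers that differ in density and microRNA content. Equal-volume cycle thresholds suit that conclusion, although they describe amounts per fraction and do not by themselves place either microRNA inside CD63-bearing vesicles.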